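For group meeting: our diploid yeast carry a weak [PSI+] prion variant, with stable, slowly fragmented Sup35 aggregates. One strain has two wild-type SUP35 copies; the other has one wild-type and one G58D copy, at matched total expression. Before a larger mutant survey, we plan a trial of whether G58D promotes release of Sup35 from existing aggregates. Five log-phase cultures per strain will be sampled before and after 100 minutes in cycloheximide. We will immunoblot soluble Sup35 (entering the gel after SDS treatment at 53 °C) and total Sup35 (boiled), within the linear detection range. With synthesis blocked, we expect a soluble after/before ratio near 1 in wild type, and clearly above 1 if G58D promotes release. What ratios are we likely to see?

Let's see what would keep wild type at 1. Synthesis has to stop, the blot has to report soluble protein fairly, and that pool has to stay put once nothing feeds it. Cycloheximide covers the first. The SDS treatment and linear detection cover the second, and your boiled samples will reveal any degradation. But the third seems to come from calling the aggregates "stable", which doesn't mean they stop growing.

Their ends capture soluble Sup35, and that doesn't require translation. During growth, new synthesis replaces what they take. Block it, and they should keep draining the pool. Slow fragmentation means fewer ends, so could capture be negligible over 100 minutes? Well, to maintain the prion, aggregate mass has to double every generation. Suppose a quarter of Sup35 is soluble and doubling takes 100 minutes. Net capture then runs at about 0.7 times three, or two soluble pools per 100 minutes. If it stays proportional to soluble protein, the ratio falls to about 0.1. Starting from half soluble, it would be about 0.5. Those numbers are illustrative, and ongoing release would soften the fall, but I wouldn't expect 1.

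Now G58D has to work against that same drain. It could release substantially more protein and still give a ratio below 1. It could also exceed wild type simply because it is incorporated more slowly, or starts with a larger soluble pool, which matching total expression doesn't prevent. Only a rise above 1, with total protein steady, would show net release directly.

So I expect wild type clearly below 1, plausibly 0.1–0.5, and G58D probably higher, though not necessarily above 1. Run the trial against the measured wild-type decline, reporting starting soluble fractions alongside the ratios. Treat a G58D ratio at or below 1 as unresolved for release, and don't use that cutoff to reject mutants in the survey.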